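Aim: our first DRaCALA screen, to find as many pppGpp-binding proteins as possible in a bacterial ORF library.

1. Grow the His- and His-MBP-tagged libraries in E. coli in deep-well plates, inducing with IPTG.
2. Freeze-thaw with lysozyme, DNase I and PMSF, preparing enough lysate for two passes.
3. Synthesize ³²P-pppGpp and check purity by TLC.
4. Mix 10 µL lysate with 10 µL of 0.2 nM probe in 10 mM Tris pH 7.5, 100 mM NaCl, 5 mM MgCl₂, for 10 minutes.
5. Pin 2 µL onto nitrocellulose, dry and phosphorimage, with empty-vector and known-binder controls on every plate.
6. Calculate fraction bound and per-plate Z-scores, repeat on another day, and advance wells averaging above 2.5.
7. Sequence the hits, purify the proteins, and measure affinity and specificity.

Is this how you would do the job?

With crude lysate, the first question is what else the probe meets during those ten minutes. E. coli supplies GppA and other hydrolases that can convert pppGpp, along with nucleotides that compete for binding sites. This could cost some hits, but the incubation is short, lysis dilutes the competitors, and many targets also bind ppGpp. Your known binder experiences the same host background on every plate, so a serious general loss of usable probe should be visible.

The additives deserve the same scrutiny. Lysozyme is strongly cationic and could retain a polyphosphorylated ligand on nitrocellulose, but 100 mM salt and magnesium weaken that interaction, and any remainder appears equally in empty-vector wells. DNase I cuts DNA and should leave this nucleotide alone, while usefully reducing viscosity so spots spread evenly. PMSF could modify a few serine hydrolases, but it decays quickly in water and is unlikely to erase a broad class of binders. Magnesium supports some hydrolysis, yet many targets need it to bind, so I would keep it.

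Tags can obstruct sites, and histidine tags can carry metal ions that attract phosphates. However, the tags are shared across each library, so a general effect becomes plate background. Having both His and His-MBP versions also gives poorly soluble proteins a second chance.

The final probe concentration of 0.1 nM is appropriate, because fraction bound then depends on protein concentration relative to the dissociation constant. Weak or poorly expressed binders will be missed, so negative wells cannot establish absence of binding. Could a well-expressed binder also miss the cutoff? Both passes lack competitor, so GTP-binding proteins that capture pppGpp can raise the background and widen the spread each time. That only suggests a risk. Limited experimental evidence indicates that unlabelled GTP can reveal selective binders that otherwise score below 2.5, although the typical gain is unknown.

I would replace the repeat with a full pass containing 100 µM GTP, score each condition separately, and advance wells above 2.5 in either, which keeps targets that bind both nucleotides.

First spot empty vector, a known selective binder and a GTPase, each with and without GTP. If background and GTPase signals fall while the selective binder stays distinct, run the library. If the selective binder loses its separation, lower the GTP. If the GTPase signal persists, competition is insufficient, so raise it.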